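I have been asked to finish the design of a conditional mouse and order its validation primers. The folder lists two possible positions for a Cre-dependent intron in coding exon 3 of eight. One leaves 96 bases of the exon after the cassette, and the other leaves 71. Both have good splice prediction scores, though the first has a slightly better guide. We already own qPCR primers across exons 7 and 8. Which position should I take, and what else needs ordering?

Ninety-six divides by three, and that worries me. The cassette's donor survives Cre and could splice directly to exon 4, taking out those bases along with the stop codons. I might get a working protein just 32 residues shorter. I'll take the 71-base position, once I've confirmed that skipping there produces an early stop. Prediction scores can miss this event.

Our primers would count skipped messages as healthy, so I need a pair spanning the join between those 71 bases and exon 4. I'll run both assays on wild-type, unrecombined and recombined animals, converting each to percent of wild type with 100 × 2^(−ΔΔCt). An affected allele could show a partial deficit at that join before Cre and essentially no signal there afterwards.

I'll also order an exon 2 forward primer and reverse primers in exons 4, 5 and 6, then sequence every band, watching for one 71 bases short.

Alleles differ, and I can't put odds on skipping, so I have to look. I'll budget for a protein blot and for both wild-type and Cre-negative controls.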